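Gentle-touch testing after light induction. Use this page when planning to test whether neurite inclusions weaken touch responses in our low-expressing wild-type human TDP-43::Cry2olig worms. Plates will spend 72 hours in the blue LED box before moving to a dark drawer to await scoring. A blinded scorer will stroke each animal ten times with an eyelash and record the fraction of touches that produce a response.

1. For scoring on Friday at 9 am, switch the LEDs on at 9 am on Tuesday. Begin at lights-off and stop by 3 pm. The inclusions look immobile by one-minute photobleaching through six hours of darkness, yet disappear after about twelve, so a night in the drawer may remove what you meant to test.

2. Confirm this timing before your first experiment, since not every lab gets the same result. Tally inclusions over a standard stretch of intact neurite at lights-off, at your finishing time, and at 6, 12 and 24 hours.

3. Keep microscope settings unchanged and include age-matched unlit siblings, so that tallies are comparable. Image each cohort only once, because blue light can reactivate the tag.

4. Score dark-kept fusion worms and illuminated Cry2olig-only worms too. Touch responses require movement, which the fusion impairs even unlit, and the tag alone slightly hampers crawling.

5. If tallies sink toward the unlit level during your session, shorten it to end before the decline, and file later scores as recovery data.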